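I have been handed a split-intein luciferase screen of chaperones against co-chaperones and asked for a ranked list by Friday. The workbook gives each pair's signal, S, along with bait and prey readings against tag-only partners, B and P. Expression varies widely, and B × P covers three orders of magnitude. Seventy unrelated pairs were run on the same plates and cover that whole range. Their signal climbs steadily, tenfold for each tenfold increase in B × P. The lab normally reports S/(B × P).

Before reusing that ratio, I should ask what it assumes. It removes the effect of abundance only if background is proportional to B × P. When background climbs more slowly, division pushes well-expressed binders down and lifts faint non-binders, and I would need to score each pair by its height above a log-log line fitted to the negatives.

But my unrelated pairs already answer the question. Tenfold for tenfold is a slope of one, measured in this experiment over the range I need. With that slope, height above the line is just log[S/(B × P)] minus a constant, so the order would be the same. The lab's ratio is right for these data.

I will calculate it for every pair, sort from highest to lowest, and mark those above the 95th percentile of the unrelated pairs' ratios, which gives roughly 95% specificity. Then I will check that replicates agree for the leading pairs and send the list, with a reminder that a low ratio does not rule out binding.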